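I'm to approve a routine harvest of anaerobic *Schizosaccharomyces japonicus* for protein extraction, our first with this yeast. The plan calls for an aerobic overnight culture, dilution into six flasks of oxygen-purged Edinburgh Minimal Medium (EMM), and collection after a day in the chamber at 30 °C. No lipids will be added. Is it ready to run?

I can forget sterol starvation, because this species makes hopanoids that do the job instead.

What bothers me is that we're committing a whole batch to conditions we've never tried. Growth elsewhere doesn't guarantee growth here, and cells can coast for a while on what they bring with them. Ours might divide a few times on lipids made in air, then stall. I'd be labelling protein from arrested cells as protein from anaerobic growth.

EMM can support nearly aerobic rates without oxygen at 37 °C, yet laboratories disagree about whether it works. Nobody has established why, so simply raising the temperature wouldn't settle it.

I'll ask for a pilot at our intended 30 °C, with EMM and yeast extract with supplements (YES), each in air and in the chamber. Anaerobic flasks must start from anaerobic precultures in the same medium, grown to the end of exponential phase. If EMM sustains growth, we proceed, keeping that passage. If it alone fails, and only without oxygen, we harvest from YES.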